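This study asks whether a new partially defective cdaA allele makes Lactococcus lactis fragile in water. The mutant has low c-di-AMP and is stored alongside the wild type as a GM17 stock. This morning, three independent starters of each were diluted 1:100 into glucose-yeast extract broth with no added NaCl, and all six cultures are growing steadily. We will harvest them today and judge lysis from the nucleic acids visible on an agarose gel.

A comparison of this kind can miss a defect when the harvested cells have grown in GM17, heart infusion or salted broth, since those conditions can leave a low-c-di-AMP mutant stable even after washing. Here, the final growth is in unsalted glucose-yeast extract broth, with little carryover from the starters. The cultures are suitable as they are, and we will proceed with the ordinary side-by-side comparison.

1. We will harvest each culture when its own OD600 reaches about 0.5, so that the samples contain similar amounts of cells.
2. We will spin 1.5 mL of each at 12,000 × g for 3 minutes.
3. Each pellet will be washed in 0.1 M K2HPO4, adjusted to pH 6.5 with phosphoric acid and containing 10 mM MgSO4. A second wash will use the same buffer diluted tenfold. Each wash will end with a 1-minute spin.
4. Cells will be resuspended in 100 µL of pure water and, within 1 minute, centrifuged at 17,000 × g for 3 minutes.
5. We will load 20 µL of every supernatant on one agarose gel and image all lanes at the same exposure.
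6. We will compare the genomic DNA and rRNA bands between strains for each pair of cultures.

Consistently stronger bands from the mutant will be read as greater lysis. Visible bands of similar strength will be reported as no detectable difference under these conditions. If all lanes are empty, we will check the washes for early release and try another growth medium before calling the strains equally stable.

The gel is qualitative, so the report will give the direction of any difference and its consistency across cultures. It will not assign a fold change or make a claim about turgor, which this assay does not measure.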